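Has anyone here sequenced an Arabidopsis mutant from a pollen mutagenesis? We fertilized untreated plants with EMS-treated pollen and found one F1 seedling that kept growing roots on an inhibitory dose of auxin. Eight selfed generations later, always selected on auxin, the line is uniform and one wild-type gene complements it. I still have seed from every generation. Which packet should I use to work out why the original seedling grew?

Best answer: Use the founder's own seed. Sequence a large pool beside the parent and keep heterozygous variants, even well below half the reads.

Your seedling might have carried two recessive defects that together allowed growth, each in one copy. If one works alone when homozygous, selection can fix it while selfing purges an embryo-lethal partner. Uniformity and complementation would look just as you describe, but recent seed would lack the second mutation.

This idea rests on slim evidence from worms, so check whether rebuilt double heterozygotes grow at your original dose while both singles fail.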